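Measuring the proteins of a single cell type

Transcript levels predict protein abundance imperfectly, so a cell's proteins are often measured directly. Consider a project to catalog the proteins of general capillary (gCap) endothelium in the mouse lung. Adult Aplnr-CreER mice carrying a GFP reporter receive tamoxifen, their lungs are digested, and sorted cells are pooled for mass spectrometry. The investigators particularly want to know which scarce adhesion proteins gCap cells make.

The customary preparation takes every CD31⁺ GFP⁺ cell, but this driver also marks some arterial and venous endothelium, which could supply a scarce protein's entire signal. Detecting Gpihbp1 settles nothing, since labeled venules express it too. In tissue, roughly 4% of labeled cells occupy arteries and veins, large ones included. Microscopy may overlook the finest branches, and purity after sorting is unmeasured, so regard the preparation as gCap-enriched. Before assigning scarce proteins to capillaries, pilot CD157 exclusion and Kit-high selection. Adopt these candidate gates only if independent markers, such as venous Slc6a2 and arterial Gja5, become depleted.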